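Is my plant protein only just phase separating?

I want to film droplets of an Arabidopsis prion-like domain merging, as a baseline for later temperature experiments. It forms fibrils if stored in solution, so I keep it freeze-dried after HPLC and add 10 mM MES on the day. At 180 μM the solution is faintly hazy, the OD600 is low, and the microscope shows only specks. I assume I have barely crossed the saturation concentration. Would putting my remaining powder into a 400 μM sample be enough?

Reporting a saturation concentration near 180 μM could put the boundary several times too high, and the 400 μM sample could waste your powder. A sticky domain dissolved directly into low-salt buffer can stall as tiny droplets when it is far above saturation. Turbidity depends on droplet size as well as number, so that sample can look nearly clear. More protein means more dense phase at equilibrium, but it does not guarantee growth or fusion.

Try going down first.

1. Dilute some 180 μM sample twofold with the same buffer and watch for several minutes. Larger droplets or increased cloudiness point to stalled growth. A sample barely above saturation should instead lose its droplets. Fusion may need further dilution.
2. Find the lowest concentration that gives droplets in fresh samples, then work upward in twofold steps. The useful range can be narrow enough for larger steps to miss it.
3. Measure and match the final pH. More powder carries more residual HPLC acid, which can overwhelm 10 mM buffer.
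4. Film each sample at the same age and temperature. Choose by droplet diameter and the fraction of contacts that merge, since the cloudiest sample may only form clusters.
5. If your experiment permits an additive, try yeast RNA, starting around 20 ng/μL. Judge it under the microscope, because fusion can improve with little change in OD600.
6. Before calling the specks aggregates, consider their response to dilution and follow thioflavin T fluorescence in a parallel sample. Make your movies during the lag before the signal rises.

The evidence for this behavior is thin and comes from a tagged TDP-43 domain. Its mechanism is unproven, and pH drift may contribute. Your protein could simply grow larger droplets as concentration rises, which the pH-matched series will reveal. Repeat that series if you change the salt, pH, construct or preparation.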